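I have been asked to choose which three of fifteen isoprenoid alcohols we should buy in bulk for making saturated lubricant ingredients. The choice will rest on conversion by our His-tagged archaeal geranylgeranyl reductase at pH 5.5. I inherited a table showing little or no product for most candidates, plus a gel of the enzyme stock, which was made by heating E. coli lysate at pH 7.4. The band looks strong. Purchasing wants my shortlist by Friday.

I cannot reject any candidate yet. This reductase can stay soluble through heating and then largely precipitate at pH 5.5, so those zeros may reflect lost enzyme. A gel of neutral stock cannot tell me. I will purify unheated lysate on cobalt resin, elute at pH 7.4 and acidify only as I assemble reactions. Since the evidence is limited, I will incubate an aliquot under full assay conditions, spin it, run both fractions on a gel and confirm turnover of a known substrate. Then I will repeat the screen and base the order on that.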